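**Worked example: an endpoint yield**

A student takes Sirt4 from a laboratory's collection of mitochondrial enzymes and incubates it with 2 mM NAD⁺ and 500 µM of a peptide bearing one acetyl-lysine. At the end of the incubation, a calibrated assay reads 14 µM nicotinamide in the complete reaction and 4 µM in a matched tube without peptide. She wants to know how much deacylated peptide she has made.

A hasty answer of 4 µM, reached by applying a 40% correction to anything involving Sirt4, would understate her yield. That provisional factor belongs to hydroxymethylglutaryl peptide, which is a good substrate yet also provokes NAD⁺ hydrolysis without deacylation. In that case, nicotinamide overstates product about 2.5-fold, even after a peptide-free blank is subtracted.

Her peptide carries an acetyl group, for which Sirt4 releases about one nicotinamide per lysine deacylated. The ordinary calculation therefore holds. Subtracting the blank gives 14 − 4 = 10 µM product, leaving about 490 µM acetylated peptide.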